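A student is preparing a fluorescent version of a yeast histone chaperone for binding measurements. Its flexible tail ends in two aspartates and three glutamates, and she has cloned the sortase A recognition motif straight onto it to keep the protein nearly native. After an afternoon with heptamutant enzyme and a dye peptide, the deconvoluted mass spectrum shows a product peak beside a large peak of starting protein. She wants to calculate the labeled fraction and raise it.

These peaks arise because each molecule is either unreacted, ligated, or hydrolyzed when water attacks in place of the peptide. Call their areas S, P and H, counting solvent adducts with their parents. If the species ionize similarly, area tracks amount, so conversion = P/(P + S + H).

A molecule leaves S only after sortase engages its motif. Flexibility exposes the motif, but acidic residues immediately before it can still slow the reaction, possibly by hindering its leucine from entering the enzyme's pocket. This tail has five, so the remedy is to move them away.

Insert one glycine before the motif, keeping the customary glycine after it. With plentiful peptide, expect most of the protein to react in about four hours at room temperature. A ten-residue glycine-serine spacer can cut that to about half an hour, but is less native.

These timings rest on narrow evidence, and scarce dye may react more slowly. Sample every 30 minutes for four hours at the intended dye concentration, and stop when P levels off. Finally, compare histone binding with that of the native chaperone.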